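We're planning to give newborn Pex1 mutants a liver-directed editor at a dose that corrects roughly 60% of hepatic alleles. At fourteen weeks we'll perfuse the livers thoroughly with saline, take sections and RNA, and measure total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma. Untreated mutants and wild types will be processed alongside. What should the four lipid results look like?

Trapped blood is the familiar concern with liver lipids, and your perfusion deals with that. Notice, however, that your measurements share a fatty acid's name while covering two chemical pools in two compartments. Concentration reflects the balance of arrival and removal in each, so a common constituent is no guarantee of a common response.

Editing restores peroxisomal oxidation in hepatocytes. Plasma also reflects the rest of the body, and LPC is subject to phospholipid turnover as well. If you predicted four rescues, a successful experiment would look mostly unsuccessful.

The actual pattern is known from observation in this one model, out to about four months. Expect total C26:0 to be near wild type in liver and only mildly reduced in plasma. Expect C26:0-LPC to stay near untreated levels in plasma and in the liver itself, for reasons nobody has established.

Record those predictions separately now. When the data arrive, read the LPC against editing, total hepatic C26:0, gene expression and histology from the same mice. If those show correction, report a rescued liver with persistent C26:0-LPC, and suspect inadequate treatment if they are poor as well.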